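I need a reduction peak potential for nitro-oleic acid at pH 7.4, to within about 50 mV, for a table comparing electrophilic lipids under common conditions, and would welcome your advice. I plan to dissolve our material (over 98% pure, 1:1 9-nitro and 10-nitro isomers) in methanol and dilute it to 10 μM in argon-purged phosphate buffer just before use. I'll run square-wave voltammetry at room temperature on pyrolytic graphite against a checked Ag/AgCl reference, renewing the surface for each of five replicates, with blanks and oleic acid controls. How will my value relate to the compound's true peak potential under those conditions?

Your value should match the true peak potential under those conditions to within your 50 mV allowance, and you can use the mean of the five replicates in the table.

The one thing that might give you pause is the isomer mixture, since two well-separated reductions could blend into a peak representing neither. Here, however, both isomers contain the same nitroalkene, flanked on each side by saturated carbon chains. The carboxylate is too remote for a one-carbon shift of the nitro group to have much electronic effect, and their adsorption on graphite should be similar. I would roughly estimate a difference of no more than 10–20 mV, giving a single peak close to both. Separating them is unnecessary.

Argon purging removes oxygen interference, fresh dilution limits decomposition, and surface renewal prevents cumulative fouling. The blanks and oleic acid will let you assign the peak to the nitroalkene. Report the mean and standard deviation for the 1:1 mixture, with the pH, electrode, reference filling solution and square-wave settings used across the table.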